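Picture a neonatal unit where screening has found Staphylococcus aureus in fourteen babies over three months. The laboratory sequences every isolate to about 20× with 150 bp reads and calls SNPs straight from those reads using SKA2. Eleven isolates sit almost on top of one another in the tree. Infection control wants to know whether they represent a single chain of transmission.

That tight cluster may be partly the software's doing. By default, a k-mer needs five observations to be kept. At 20×, real sites often fall short, and each must pass in most isolates, so the alignment can lose most true differences. Let the data choose the cutoff. Run `ska cov`, including your weakest samples, locate the trough separating errors from real k-mers, and repeat `ska build` with that `--min-count`, usually about 3. You should then miss only around a tenth of SNPs. Recompute the distances, and see whether the cluster holds before discussing transmission.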